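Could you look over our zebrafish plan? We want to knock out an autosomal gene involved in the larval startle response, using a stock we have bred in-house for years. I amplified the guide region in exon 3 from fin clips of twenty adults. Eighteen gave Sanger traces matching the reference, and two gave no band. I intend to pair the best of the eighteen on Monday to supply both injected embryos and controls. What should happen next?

Postpone pairing until you have counted copies. Your stock could contain a deletion that removes a primer site. Carriers would sequence perfectly from their intact chromosome, yet two carriers could produce controls that behave like knockouts.

Retest the two bandless fish at exon 3, a neighboring exon and an unlinked locus. If the target keeps failing while the unlinked locus amplifies, suspect a homozygous deletion.

Whatever that shows, measure exon 3 by digital PCR against a single-copy autosomal reference in every prospective parent. Breed fish with ratios near 1, and exclude those near 0.5.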